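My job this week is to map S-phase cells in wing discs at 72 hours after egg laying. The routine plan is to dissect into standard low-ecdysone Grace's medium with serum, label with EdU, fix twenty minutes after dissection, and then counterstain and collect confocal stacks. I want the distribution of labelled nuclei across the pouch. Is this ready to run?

Laser damage is what everyone asks about, but these cells will be fixed before they meet the microscope. I pause instead over measuring proliferation in young tissue with a medium devised for older tissue. Explants can gradually slow when cut off from the body's clearance of inhibitors. In young discs cultured for hours, adenosine is probably responsible, and adenosine deaminase at about 8.3 ng/ml is worth testing before blaming insulin or an intrinsic limit.

That problem needs prolonged culture, though, and mine ends at twenty minutes. I'm recording cells that were replicating their DNA at about the time they left the larva, and no disc has to sustain growth. The plan is ready. I'll use the ordinary medium without the enzyme, give the EdU pulse, fix on schedule and map the nuclei.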